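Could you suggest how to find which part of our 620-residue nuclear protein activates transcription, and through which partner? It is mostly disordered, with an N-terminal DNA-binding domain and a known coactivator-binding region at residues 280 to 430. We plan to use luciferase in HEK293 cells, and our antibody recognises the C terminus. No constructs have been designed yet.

A long region with a famous partner invites you to remove it whole. The trouble with any removal that size is that the surviving parts may stop working too, possibly through altered conformation. Were activation to reside just beyond residue 430, deleting 280 to 430 could silence it despite normal expression and DNA binding. You would credit both the wrong region and its coactivator.

Design the series so that an intact but disabled neighbour can show itself. In one isoform, truncate progressively from each end to find the smallest active fragment, keeping each piece attached to a DNA-binding domain. Tag them, since many will lose your epitope. An active piece lacking 280 to 430 shows that region isn't essential.

In the full protein, cover the region and both flanks with deletions of 10 to 25 residues, leaving no gaps, and subdivide those that lose activity. Refill each critical gap with scrambled or unrelated sequence of equal length, assaying each activity separately. Whatever survives probably needs only spacing there. Nominate partners once the required segment falls within your smallest active fragment.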